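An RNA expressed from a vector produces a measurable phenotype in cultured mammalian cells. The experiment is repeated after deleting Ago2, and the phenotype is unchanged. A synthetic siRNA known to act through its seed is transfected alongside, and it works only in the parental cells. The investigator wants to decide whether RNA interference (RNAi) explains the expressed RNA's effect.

Seed repression needs no slicing, so other Argonautes can sustain it. Whether they do can depend on delivery: expressed shRNAs may stay active where transfected siRNAs fail. Hence a persisting phenotype counts against RNAi only when similarly expressed controls lose activity.

So express two known seed-acting shRNAs and a scrambled hairpin using comparable vectors, selection and timing. Check expression and compare within each genotype. Unless deletion disables both shRNAs, conclude merely that Ago2 is unnecessary here. Reports of this delivery effect conflict, so test for it in your cells.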